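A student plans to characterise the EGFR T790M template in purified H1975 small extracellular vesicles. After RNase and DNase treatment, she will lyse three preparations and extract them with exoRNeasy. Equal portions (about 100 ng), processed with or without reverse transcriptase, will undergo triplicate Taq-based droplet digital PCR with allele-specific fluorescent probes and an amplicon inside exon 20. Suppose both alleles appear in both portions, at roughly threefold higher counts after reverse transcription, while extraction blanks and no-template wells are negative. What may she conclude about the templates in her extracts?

She may conclude that her extracts contain both DNA and RNA templates for wild-type and T790M EGFR.

An amplicon within one exon can be amplified from either genomic DNA or cDNA. Counts without reverse transcriptase therefore measure DNA, and the increase with it reflects RNA. Could RNA itself give the first signal by binding the primers and probes? Binding alone cannot make a droplet positive, because that takes exponential amplification and cleavage of a great many probe molecules. Taq copies RNA very poorly under ordinary PCR conditions, far too poorly to deliver a third of the counts obtained with a dedicated reverse transcriptase. DNA, by contrast, can survive the earlier nuclease treatment if protected and then carry through an RNA extraction. The negative blanks and no-template wells argue against reagent contamination.

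Roughly one third of the counts after reverse transcription thus come from DNA and two thirds from RNA. These proportions describe amplifiable copies in the extracts, and finding both alleles fits the genotype of H1975.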